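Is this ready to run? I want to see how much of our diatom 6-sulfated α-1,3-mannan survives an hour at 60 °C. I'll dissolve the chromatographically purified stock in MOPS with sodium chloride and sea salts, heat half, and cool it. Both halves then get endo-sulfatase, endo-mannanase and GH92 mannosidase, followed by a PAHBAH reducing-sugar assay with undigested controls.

Heat damage to the enzymes might worry people, but you add them after cooling. The plan also resembles assays in which a sample's other ingredients depress the signal, as the preservative thimerosal does in competitive antibody tests of vaccines.

That requires something extra to come in with the target. In merely concentrated and desalted diatom medium, these enzymes can fail altogether, possibly because retained polymers such as fucans inhibit them, so negatives are inconclusive until after anion exchange. Your stock is already purified, and both halves share the same buffer, so it needs no further cleanup.

Go ahead with 0.01–0.1 mg/mL enzymes in 10 mM MOPS, pH 7.5, with 0.5 M NaCl and sea salts. PAHBAH suits the main product, mannose-6-sulfate, whereas measuring free mannose would require an exo-acting sulfatase too. Subtract each undigested control and compare the halves.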